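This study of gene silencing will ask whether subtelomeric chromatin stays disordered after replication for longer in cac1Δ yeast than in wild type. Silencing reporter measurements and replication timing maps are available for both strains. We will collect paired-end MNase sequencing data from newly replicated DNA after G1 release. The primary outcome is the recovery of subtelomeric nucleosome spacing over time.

Both strains will be density labelled, because equal EdU exposure can cause checkpoint activation and severe replication delay in cac1Δ alone, confounding genotype with stress. As support for this is qualitative, a pilot will check both responses with and without EdU.

Cells grown uniformly heavy on ¹³C₆,d₇-glucose and ¹⁵N-ammonium sulphate will be arrested, held for an hour in light medium with alpha factor, released and sampled through late S phase. Purified MNase fragments will be separated on CsCl gradients. At each time, we will compare strains on heavy-light (replicated) spacing minus heavy-heavy (unreplicated) spacing.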